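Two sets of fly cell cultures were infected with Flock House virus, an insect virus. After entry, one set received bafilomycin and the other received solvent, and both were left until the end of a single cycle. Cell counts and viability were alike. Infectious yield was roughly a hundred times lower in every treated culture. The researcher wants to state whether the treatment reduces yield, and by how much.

Let untreated yield be Y, and let treatment multiply it by f. Treated yield is then T = fY, giving log10(f) = log10(T) − log10(Y).

This factor belongs to the schedule used. When uninterrupted exposure gives f near one, a later first dose might still inhibit, so other starting times are needed before declaring independence from acidification.

Here f is about 0.01, so there is no negative result to question. The ordinary comparison stands. Average the log differences across replicates, attach a confidence interval, and report a reduction of about two logs under this treatment.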